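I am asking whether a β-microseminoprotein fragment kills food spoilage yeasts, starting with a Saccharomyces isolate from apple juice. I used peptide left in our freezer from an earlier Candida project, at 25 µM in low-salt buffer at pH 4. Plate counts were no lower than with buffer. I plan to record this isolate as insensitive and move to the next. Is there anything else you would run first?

First establish that your peptide is in a state to kill anything. Frozen stocks of these fragments can go inactive and revive with EDTA. Trace calcium bound to the peptide is the likely, though unproven, cause, and leaving calcium out of your buffer does not strip it away. Your plates could therefore reflect the stock's condition.

Test your isolate and Candida albicans side by side, with about 10,000 cells per tube. Give each organism four replicated treatments: buffer, 25 µM EDTA, 25 µM peptide, and peptide premixed with EDTA at 25 µM each. Use four hours at 37°C for Candida, and check that your isolate tolerates those conditions.

Divide the premix count by the EDTA-only count to get the surviving fraction. Each yeast needs its own EDTA control because sensitivity to chelators may differ.

If the premix kills both, your first result was misleading. If it kills only Candida, you can report insensitivity under these conditions. If it kills neither, try 50 µM EDTA with a matched control, and include fresh peptide before judging the isolate.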